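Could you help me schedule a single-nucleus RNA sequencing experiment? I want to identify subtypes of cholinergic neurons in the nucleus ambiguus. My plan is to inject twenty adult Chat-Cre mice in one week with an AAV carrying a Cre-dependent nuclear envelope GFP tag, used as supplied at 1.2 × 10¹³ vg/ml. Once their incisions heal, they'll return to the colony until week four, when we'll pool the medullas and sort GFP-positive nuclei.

Put a four-week pilot ahead of those twenty surgeries. Experience at the bench is that mice given AAV in the ventrolateral medulla can heal normally and then develop sudden toxicity at two to three weeks. Its cause is unknown, and your schedule leaves that period unwatched.

Dilute an aliquot tenfold, to 1.2 × 10¹² vg/ml, and inject a few Cre-positive mice. Use 50 nl at each of three sites, 300 µm apart rostrocaudally, pausing five minutes before each withdrawal. That totals 1.8 × 10⁸ vg per injected side.

Dilution does not guarantee tolerance, so weigh the mice and assess their breathing and activity every day, applying humane endpoints. At week four, stain the medulla for GFP and a neuronal marker, and run some tissue through the sorter to see whether tagged nuclei separate from background.

Respond to late illness or missing neurons by reducing the dose or replacing the lot or promoter. Respond to absent signal by checking placement and detection first. When healthy mice yield sortable nuclei, inject the cohort and observe it daily until sorting day.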